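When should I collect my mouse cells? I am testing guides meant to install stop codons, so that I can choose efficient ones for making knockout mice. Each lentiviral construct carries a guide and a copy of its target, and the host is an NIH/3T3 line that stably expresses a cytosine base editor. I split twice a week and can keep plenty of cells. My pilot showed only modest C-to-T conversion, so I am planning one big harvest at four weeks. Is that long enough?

It may be too long. An edit stays put, but the cell carrying it has to compete. If active editor slows growth, weakly expressing cells take over, and from around week three you can get less measured editing and worse replicates. Keeping more cells reduces chance losses without stopping that selection.

Aim for days 10, 14 and 17, using at least two separate infections at about 800 cells per construct. That timing rests on one human cell line, and toxicity is an unproven explanation, so also sample your fibroblasts on days 3, 6, 21 and 27.

For guides with 100 or more reads in every compared sample, plot mean conversion at protospacer positions 4–8 against day. Pick consecutive harvests near the peak where both replicates and neighboring days correlate well. Late harvests belong only if editing and agreement hold up.

Within each infection, add up edited reads over those days and divide by the summed total reads, per guide and position. Check correlation and mean squared differences before merging infections. Finally, divide by each guide's correctly paired fraction, measured by sequencing guide and target together early on.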